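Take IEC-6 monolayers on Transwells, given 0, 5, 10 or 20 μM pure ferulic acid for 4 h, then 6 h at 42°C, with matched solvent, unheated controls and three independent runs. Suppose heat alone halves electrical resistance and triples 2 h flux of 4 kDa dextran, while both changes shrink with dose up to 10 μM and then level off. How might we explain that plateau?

Let's follow one cell through the day. For four hours it sits in a small phenolic acid, with time to take some up and adjust its antioxidant defences. Then the medium warms to 42°C. Over minutes to hours, proteins begin to unfold, oxidant production rises, and the actin ring supporting its junctions loosens. Ferulic acid can plausibly ease the oxidative part of that injury, but it does little about the direct effects of temperature.

We might wonder whether 20 μM starts to poison the cell, cancelling any extra benefit. To flatten the curve, it would have to kill or loosen enough cells to offset that gain. Yet ferulic acid generally troubles cultured cells at hundreds of micromolar or more, roughly ten times our top dose at least, and our exposure is short. Heat might narrow that margin, but is unlikely to close it. With neither readout worsening at 20 μM, toxicity is a poor explanation.

Next we lift the cell out for measurement. It cools within minutes, which raises electrical resistance, and it may begin repairs during the two hours of dextran flux. Could it recover enough to erase the differences between doses? Heat alone still triples flux, so the injury clearly persists into that window. Resistance also levels off at the same dose, although cooling acts similarly across groups.

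So we most likely have real protection that reaches its limit at around 10 μM, because the response ferulic acid engages is saturated or the injury it can prevent is already prevented. The height of the plateau helps us interpret it. If it lies near the unheated controls, there is simply no more barrier loss to rescue. If it falls short, the remainder probably reflects heat damage beyond the compound's reach, such as protein unfolding, although these readouts alone don't identify the pathway.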